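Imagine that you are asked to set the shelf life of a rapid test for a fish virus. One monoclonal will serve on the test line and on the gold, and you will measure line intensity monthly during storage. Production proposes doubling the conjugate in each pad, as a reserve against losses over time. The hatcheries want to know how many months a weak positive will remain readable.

That reserve assumes that more gold means more signal. When a single clone captures and detects, the reverse can hold. Lumpy skin disease virus strips of this design weaken with extra conjugate, and with extra antibody per particle. If your strip does likewise, doubling starts it closer to unreadable, and a steady line during storage needn't mean a steady conjugate.

We can't assume that for a fish virus, because the picture varies from one lab to another. One single-clone Salmonella test gains signal until background intervenes.

So before anything goes into storage, find the least antibody that keeps your gold stable in salt. Coat at half, one, one and a half, and two times that amount. Run each at optical densities from about 0.5 to 8, in equal volumes, against negative and weakly positive fish samples. If a pair against separate epitopes gives clean negatives, take it and titrate it the same way.

Confirm your choice on antigen dilutions. Allow the reserve only if doubling darkens the line and leaves the negatives clear, and then start the storage clock.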